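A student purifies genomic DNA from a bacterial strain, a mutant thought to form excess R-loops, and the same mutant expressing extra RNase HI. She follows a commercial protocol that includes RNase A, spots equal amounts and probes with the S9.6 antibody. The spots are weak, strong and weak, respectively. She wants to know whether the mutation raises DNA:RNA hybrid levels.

**Question 1. Does the weak third spot establish that the strong one is hybrid?**

It does not. The antibody also recognizes double-stranded RNA, which RNase A can leave behind. This RNA can be most plentiful in an R-loop-prone mutant and scarcer when the cells make extra RNase HI. Hybrids, double-stranded RNA or a mixture could all produce her pattern.

**Question 2. Which experiment separates these possibilities?**

She should digest two 300 ng aliquots of every sample with about 2 units of RNase III in its buffer, which removes double-stranded RNA. One aliquot also receives RNase H, which removes hybrids. Following three hours at 37°C, she cleans both by phenol/chloroform extraction and ethanol precipitation, then probes equal amounts side by side.

**Question 3. What should she compare between strains?**

She should compare the quantity (signal after RNase III) − (signal after both enzymes), worked out separately for each strain because their contamination differs. Anything resisting both enzymes is excluded and calls for a more thorough digest. If the difference rises in the mutant, she has semiquantitative evidence of more hybrid, which rescue can then support.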